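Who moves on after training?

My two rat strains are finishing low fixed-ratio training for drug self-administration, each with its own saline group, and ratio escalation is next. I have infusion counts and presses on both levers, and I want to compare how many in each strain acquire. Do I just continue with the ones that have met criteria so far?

Also continue patent rats with substantial intake but no lever preference. They may discriminate once infusions cost more, and dropping them can exaggerate a strain difference.

Define substantial from each strain's concurrent saline controls: three-session mean infusions above their upper 95% confidence limit, mean + t × SD/√n (n controls, n − 1 degrees of freedom). Count rats reaching 2:1 active to inactive presses in a prespecified escalation window as late acquirers, without retesting intake. The evidence is still thin, so report acquisition both with and without them.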